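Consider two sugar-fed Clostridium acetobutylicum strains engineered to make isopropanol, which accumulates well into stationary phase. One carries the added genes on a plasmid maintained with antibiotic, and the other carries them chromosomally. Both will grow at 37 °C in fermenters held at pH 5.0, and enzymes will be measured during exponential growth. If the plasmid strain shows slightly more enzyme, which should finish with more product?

Differences in acidification often upset solvent comparisons, but both vessels are held at the same pH. The weaker link is that the predictor is measured before much of the product is made. A small head start forecasts the finish only if it persists, and protein levels need not hold steady as growth ends.

Here the exponential reading invites a bet on the plasmid strain. Yet in gas-fed relatives, limited evidence shows plasmid expression slipping under selection while integrated expression strengthens, with no established cause. Should that carry over to sugar-fed cells, the bet could back the poorer producer.

No winner can be forecast from this sample, because strains that are close during growth may be far apart at the plateau. Chart each strain's density in a pilot, and move the harvest to early stationary phase, in triplicate and with sugar remaining. To test for fading, add an early exponential harvest and look for a late-to-early ratio clearly below one. Confirm the late ranking against final isopropanol titers.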